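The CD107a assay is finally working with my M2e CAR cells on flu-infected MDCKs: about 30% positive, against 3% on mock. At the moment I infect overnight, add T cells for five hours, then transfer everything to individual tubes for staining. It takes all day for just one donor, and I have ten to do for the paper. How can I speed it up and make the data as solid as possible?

Move everything into 96-well plates and stain with a multichannel, running three or four donors per day.

1. Thaw and rest T cells overnight while infecting MDCKs in flat-bottom plates, using one virus stock and a fixed MOI.
2. Wash off any trypsin-containing medium. Add about 100,000 T cells per well at your established E:T, with anti-CD107a from the start and monensin after one hour. Keep the five hours.
3. For each donor, run CAR and untransduced cells against infected and mock targets in triplicate, plus T cells alone and PMA/ionomycin.
4. Transfer to a V-bottom plate and stain with a master mix for viability, CD3, CD8 and CAR. Wash at 400 g for three to five minutes.
5. Fix in 1 to 2% paraformaldehyde for 15 minutes, wash, refrigerate in the dark and acquire next morning, ideally on a plate loader.

Stain spare MDCKs for surface M2e each run and include a frozen reference donor to reveal day effects. Keep gates consistent, aim for 5,000 live CAR-positive events, and use CAR-negative cells in the same well as an internal control. Average the triplicates and analyse paired donor values, so n is ten.

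Before committing all ten, compare plates with tubes on one donor, including the overnight hold, since fixation can affect tandem dyes. In that pilot, also test CAR and untransduced cells on purified virions without MDCKs. Antigen on free particles can trigger a CAR, which mock wells won't reveal, though this is less likely here because flu virions carry little M2. To claim infected-cell recognition, pair your surface staining with a specific lysis readout.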